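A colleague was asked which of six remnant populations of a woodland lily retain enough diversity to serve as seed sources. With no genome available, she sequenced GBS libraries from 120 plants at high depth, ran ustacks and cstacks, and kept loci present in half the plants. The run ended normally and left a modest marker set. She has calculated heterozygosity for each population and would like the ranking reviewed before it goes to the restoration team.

The ranking should wait until the catalog has been checked. A clean run does not exclude cstacks having lost most shared tags, especially the deeply covered ones, leaving diversity estimates based on a small remnant.

She should gather all per-plant consensus sequences, uniquely labelled by plant, into one FASTQ with identical high quality scores. Running ustacks on this with `-m 1 -M 2 -N 4` merges them while allowing each record to count as a full locus. After selecting clusters drawn from at least 60 plants, she should use all-against-all blastn to collapse tags sharing 98% identity or more. Uncollapsed alleles make heterozygotes look homozygous, distorting the very quantity being ranked. She can then realign with Bowtie 2, call GATK genotypes supported by about eight reads or more, and recalculate heterozygosity.

Gains vary and the evidence is narrow, so she should confirm that the new reference includes almost all her original shared tags and see whether the ranking changes. Implausibly high heterozygosity would suggest merged paralogs and call for stricter clustering.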